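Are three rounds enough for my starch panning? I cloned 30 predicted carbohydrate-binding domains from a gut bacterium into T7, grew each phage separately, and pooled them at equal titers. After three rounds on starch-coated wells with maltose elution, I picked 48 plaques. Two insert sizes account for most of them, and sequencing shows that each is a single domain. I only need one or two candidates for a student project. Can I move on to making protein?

Yes, go ahead. Three rounds fall short when a binder starts very rare. Glycan panning may enrich only 10- to 15-fold per round, so a clone at one in 10⁸ needs six or seven rounds to reach 10%. You pooled 30 clones equally, which started each at about 3%. At that enrichment rate, a binder passes 10% in a single round, and your recurring sequences show that the selection has gone far enough. Express both domains and confirm starch binding with the purified proteins, preferably in a multivalent assay.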